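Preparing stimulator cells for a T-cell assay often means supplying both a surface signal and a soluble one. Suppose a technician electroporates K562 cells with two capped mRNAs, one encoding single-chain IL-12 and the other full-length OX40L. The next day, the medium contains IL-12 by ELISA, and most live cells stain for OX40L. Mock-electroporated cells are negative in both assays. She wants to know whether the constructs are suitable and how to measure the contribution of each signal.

A cytokine and a type II membrane ligand need special care when a 2A peptide joins them in one reading frame. If the secreted protein is translated first, very little ligand may reach the surface, even though the cytokine is released normally. The default for such constructs is to lead with the ligand and tolerate the 2A remnant on its C-terminus. That advice has a narrow evidence base, and new pairs are checked by building both orders.

In this example, each protein has its own mRNA. A ribosome making OX40L starts at the ligand's own start codon, so neither protein is downstream of the other and neither carries a remnant. The constructs need no redesign, and the ordinary procedure applies.

1. Prepare four groups of cells, receiving both mRNAs, the ligand mRNA alone, the cytokine mRNA alone, or neither. Hold the dose of each message constant wherever it is used, and equalize total RNA with an irrelevant transcript.
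2. On the day of the assay, measure viability, stain intact cells for OX40L, and assay the medium for IL-12. Expression from mRNA is transient, so use the same interval each time.
3. Wash the stimulators and plate equal numbers of live cells with T cells. Supply a suboptimal dose of anti-CD3, because OX40 is induced by T-cell activation.
4. Include wells of T cells alone and stimulators alone to establish background.
5. Measure IFNγ after two to three days, and repeat with several donors.

The results can be read in the normal way. Provided that IL-12 output is similar between groups, the difference between the combined and cytokine-only groups estimates what OX40L adds. The corresponding comparison with the ligand-only group estimates what IL-12 adds.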